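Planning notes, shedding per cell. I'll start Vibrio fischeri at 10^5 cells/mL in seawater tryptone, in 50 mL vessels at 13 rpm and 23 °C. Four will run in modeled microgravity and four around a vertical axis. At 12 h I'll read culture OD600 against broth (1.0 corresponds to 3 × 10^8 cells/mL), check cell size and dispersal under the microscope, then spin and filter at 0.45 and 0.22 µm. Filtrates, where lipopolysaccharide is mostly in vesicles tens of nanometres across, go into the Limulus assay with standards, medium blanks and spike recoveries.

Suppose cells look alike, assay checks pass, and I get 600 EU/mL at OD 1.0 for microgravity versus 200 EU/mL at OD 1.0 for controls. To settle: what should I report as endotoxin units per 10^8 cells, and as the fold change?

I should report 200 EU per 10^8 cells for modeled microgravity and about 67 EU per 10^8 cells for the controls, a threefold increase.

Both cultures are at OD 1.0, or 3 × 10^8 cells/mL, so the values are 600 divided by 3 and 200 divided by 3. The cell densities are equal, so the fold change is the same per cell as per millilitre.

The denominator depends on OD reflecting cells, and the vesicles are still in the culture when I read it. Could the extra ones in microgravity scatter enough light to inflate the count? They would have to supply a sizeable share of the turbidity. At roughly 10 EU per nanogram, 600 EU/mL is about 60 ng/mL of lipopolysaccharide, while the cells amount to roughly 100 µg/mL or more of dry mass. Even if total vesicle mass were a hundred times that lipopolysaccharide estimate, it would be only several percent of the biomass. Particles tens of nanometres across also scatter far less 600 nm light per unit mass than micron-sized cells do. Their contribution to an OD of 1.0 is therefore negligible, and no correction is needed.

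Similar cell size and dispersal mean that the same OD conversion applies to both groups. The standards, medium blanks and spike recoveries support taking the Limulus readings at face value.

I'll calculate the normalized value for each vessel and give the mean and spread for the four vessels in each condition. The result will read: at 12 h, cell-free endotoxin activity was 200 EU per 10^8 cells in modeled microgravity versus 67 EU per 10^8 cells in controls, a 3.0-fold increase.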